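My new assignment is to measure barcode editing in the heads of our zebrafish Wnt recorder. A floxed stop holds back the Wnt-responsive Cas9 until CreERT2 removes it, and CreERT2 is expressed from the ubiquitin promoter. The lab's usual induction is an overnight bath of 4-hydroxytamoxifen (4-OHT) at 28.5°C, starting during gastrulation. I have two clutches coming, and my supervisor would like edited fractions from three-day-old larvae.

Before I book equipment, I should ask whether the ordinary induction will unlock enough cells. I would worry if CreERT2 came from a heat-shock promoter. There, each shock seems to provide the enzyme only briefly, so a few shocks leave most barcodes unedited, and the remedy is a long series of short thermocycler pulses in 4-OHT.

Our driver, however, is the ubiquitin promoter. These cells make CreERT2 continuously at normal rearing temperature, so the enzyme is available for the whole drug exposure. Heat pulses would have no shortage to correct, and they would add handling and stress.

I will therefore use the usual overnight bath, protect it from light and wash the embryos in the morning. Vehicle-treated siblings will show whether there is any editing without drug. On day three, I will amplify the barcodes from heads, inspect the products on a gel and sequence them. I will report the edited fraction for each clutch beside its vehicle control, together with the share of barcodes that could not be mapped.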